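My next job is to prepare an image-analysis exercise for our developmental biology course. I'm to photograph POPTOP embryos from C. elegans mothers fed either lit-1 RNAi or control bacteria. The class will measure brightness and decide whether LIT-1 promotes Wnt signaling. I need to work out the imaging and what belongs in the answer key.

Matching embryo stages and camera settings comes first, because I expect only partial dimming and don't want age or exposure to obscure it. I'll collect both groups in one session and avoid saturated pixels. The students can subtract background and divide the treated mean by the control mean.

Is there any reason to distrust the direction? I remember that multicopy POPTOP can brighten in temperature-shifted lit-1 mutants, making an activator look like an inhibitor. That happens in the L4 somatic gonad, and labs' results vary, so for a gonad exercise I'd check mutants against identically shifted wild type and add POP-1 localization and cell fate.

These will be embryos after maternal RNAi, however. There, losing LIT-1 leaves POP-1 high in nuclei and partly dims the reporter, so the ordinary reasoning applies. I'll see that our images follow it when I work through the calculation myself.

I'll keep the simple intensity comparison, and the key will say that a ratio below one supports LIT-1 promoting Wnt signaling.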